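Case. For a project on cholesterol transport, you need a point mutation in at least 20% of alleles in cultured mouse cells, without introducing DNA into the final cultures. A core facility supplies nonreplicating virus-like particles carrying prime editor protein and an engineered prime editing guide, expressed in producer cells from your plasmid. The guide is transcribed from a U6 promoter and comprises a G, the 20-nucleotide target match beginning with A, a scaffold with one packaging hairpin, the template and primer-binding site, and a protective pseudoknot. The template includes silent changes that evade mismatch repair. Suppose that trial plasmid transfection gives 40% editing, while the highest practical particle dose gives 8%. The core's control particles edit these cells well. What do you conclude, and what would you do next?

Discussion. To score as edited, an allele must be bound by a loaded editor, nicked, extended and repaired in your favour before the editor disappears. A plasmid replenishes editor and guide for days, whereas particles supply one short-lived dose. A guide that works slowly could therefore give both your 40% and your 8%.

Poor particle entry is an unlikely explanation, because the core's control edits these cells well, although your particular batch could be weaker. The plasmid result argues against an inaccessible site or an intolerable mutation. Mismatch repair and degradation of the guide's tail would be natural suspects, but the silent changes and pseudoknot already address them. More packaging hairpins might increase loading, but nothing here shows that one is inadequate, and extra structure could impair the guide.

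That leaves me looking for something that lowers activity per delivered complex, and the added G stands out. It is conventionally included to start U6 transcription, but it makes your spacer 21 nucleotides long. From general knowledge of this system, U6 also starts well at A, so your target match doesn't need it. I also know that small additions at the guide's 5′ end can disturb Cas9 unwinding and cleavage. That end sits against the RuvC domain, which makes the prime editor's only nick. Continuous expression could hide a penalty there that becomes costly during a brief exposure.

Your results don't prove this, and removing the G could reduce transcription or change its starting point. Still, it is a one-base change that preserves the target, template and primer-binding site you know can work. You cannot raise the dose, transfection breaks your DNA restriction, and repeated dosing would need three nearly independent rounds just to reach about 22%.

I think limited activity during a short exposure is the likely problem, with the extra G the best specific suspect, though reaching 20% by removing it is uncertain. Delete that G so the guide begins at its own A, have the core make both versions in parallel, and compare editing at equal particle doses.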